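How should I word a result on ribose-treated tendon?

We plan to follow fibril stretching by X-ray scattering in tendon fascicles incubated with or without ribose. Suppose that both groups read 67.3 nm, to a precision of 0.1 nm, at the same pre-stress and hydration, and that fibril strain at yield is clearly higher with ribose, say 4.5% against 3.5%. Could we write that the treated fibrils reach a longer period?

Yes. Strain becomes ambiguous when groups set off from different periods, as in rat-tail tendon exposed to 30 mM methylglyoxal, which starts some 1–2 nm short. Your groups would share a starting value under matched conditions, so greater strain does mean a longer period, whatever ribose is doing chemically. Multiplying 67.3 nm by 1.045 and 1.035 gives about 70.3 and 69.7 nm, a gap well beyond your precision. Calculate strain in the normal way and write the sentence as you propose.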